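A plaque test is meant to show whether a bacterium's CRISPR system defends it against phage. Intact systems pass spectacularly. Weakened ones can show no protection even though they still reject incoming plasmids, probably because successive rounds of infection overwhelm a partial defence.

Calibrated filaments are meant to show how firm a touch makes a rat withdraw. The set used on paws often stops short of the force needed on the chin of a feeding animal, so stronger filaments must be added to get a reading.

The mechanisms are unrelated, but each test has a threshold below which a working system goes unrecorded.

**Exercise**

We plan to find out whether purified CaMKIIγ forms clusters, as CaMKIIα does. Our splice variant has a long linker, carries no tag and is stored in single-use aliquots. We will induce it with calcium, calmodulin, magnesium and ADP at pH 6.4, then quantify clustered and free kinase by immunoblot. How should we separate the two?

**Solution**

Sedimentation is suitable, but copying α's 16,000 × g would let a strong responder set the pass mark. That spin could act like the paw filaments, leaving γ unrecorded like the weakened defence. We would then deny a capacity that it has. The CRISPR case requires a different assay, while ours may need only more force.

Whether γ behaves this way must be tested. The reason for suspicion is CaMKIIβ, another long-linker isoform, whose induced clusters mostly escape 16,000 × g but are detected at 100,000 × g. They are probably smaller or less dense.

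Pre-clear γ at 100,000 × g for 45 minutes at 4 °C. Spin induced and non-induced reactions for 30 minutes at 4 °C, one pair at each force, and calculate pellet/(pellet + supernatant). If γ resembles β, the induced sample should clearly exceed its control only at 100,000 × g.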